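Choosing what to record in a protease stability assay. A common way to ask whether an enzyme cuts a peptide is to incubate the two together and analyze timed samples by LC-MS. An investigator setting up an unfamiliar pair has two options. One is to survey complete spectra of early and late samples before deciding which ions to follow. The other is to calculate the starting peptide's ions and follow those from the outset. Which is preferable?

Survey the spectra first. A peptide can oxidize without being cut, and each added oxygen shifts an ion of charge z by 16/z. A narrow window around the starting ion then records intact chains as lost. Human Elabela-32 behaves this way with rat neprilysin: close to half can be oxidized in two hours, with no detectable cleavage. For other pairs, this is a risk to check.

Search the initial and final spectra for both fragments and oxidized full-length peptide. Where oxidation is appreciable, record the unmodified area U, the combined oxidized area O and the internal standard area S in every sample. The uncleaved fraction is (U + O)/S divided by its value at time zero. A declining fraction accompanied by growing fragments indicates cleavage.

This calculation assumes that the forms respond similarly per mole. If the total drifts with oxidation in the absence of fragments, calibration with an oxidized standard is the first thing to try.

Follow the starting ions alone when oxidation stays negligible or fragments quantitatively explain the loss. Otherwise, count all the full-length forms together.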